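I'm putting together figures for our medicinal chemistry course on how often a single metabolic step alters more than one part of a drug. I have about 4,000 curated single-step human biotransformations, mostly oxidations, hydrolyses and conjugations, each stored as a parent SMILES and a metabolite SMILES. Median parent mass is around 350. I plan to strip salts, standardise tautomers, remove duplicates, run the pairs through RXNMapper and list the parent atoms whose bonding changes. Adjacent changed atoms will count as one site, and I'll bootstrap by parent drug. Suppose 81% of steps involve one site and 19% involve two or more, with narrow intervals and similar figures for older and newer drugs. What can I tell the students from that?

The pairs contain only a parent and a metabolite, so the oxygen, water or conjugating group arrives without a source. RXNMapper has to infer which atom became which, and I would be counting the consequences of that inference. What matters is whether its mistakes push the count in one direction.

Chemically, I expect most of these steps to be local. Hydroxylation changes one carbon, glucuronidation usually changes one heteroatom, and hydrolysis or dealkylation breaks a bond between neighbours, which the adjacency rule merges. Real separated changes can occur, as in oxidation to a para-quinone imine, but I would be surprised if they made up a fifth of this collection.

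Salts and duplicates are already handled, and bootstrapping by parent deals with heavily represented drugs. Molecules of around 350 are not unusually large for the mapper. Tautomer standardisation helps, although it can occasionally choose different forms for parent and metabolite. Some curated steps might also conceal an intermediate.

Mapping error worries me more. If two similar carbons are swapped, or a parent oxygen is assigned to the incoming sugar, bonds appear to break and form far from the real reaction. A wrong map can easily turn one site into several, whereas it will rarely turn several into one. With mostly single-site chemistry, a modest error rate could supply much of the 19%, or roughly 760 steps. Narrow intervals would not expose this, because every resample inherits the bias. Older and newer drugs pass through the same mapper, so their agreement offers little reassurance.

I would tell the students that most recorded steps alter one site, and withhold the 19% for now. Before making the figure, I would draw 100 random multi-site pairs, assign their changes by hand, and scale the 19% by the fraction that are truly single steps at separate sites. I am confident about the single-site majority and fairly confident that the multi-site share will shrink, though only that inspection can say how far.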